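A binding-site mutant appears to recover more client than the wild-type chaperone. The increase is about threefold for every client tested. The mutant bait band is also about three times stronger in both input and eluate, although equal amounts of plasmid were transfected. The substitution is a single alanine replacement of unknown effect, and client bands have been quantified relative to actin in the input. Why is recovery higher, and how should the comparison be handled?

Recovery is most likely higher because there is three times more bait. Threefold more client divided by threefold more bait means essentially unchanged binding. Equal plasmid amounts don't guarantee equal expression, as prep quality and protein stability can differ.

Divide each eluted client signal by the bait signal in the same eluate, using unsaturated exposures, and check that client inputs are comparable. Input actin only controls for lysate loading.

To confirm, transfect about a third as much mutant plasmid, topped up with empty vector, and compare at matched bait levels across three independent experiments. If the expression difference persists with fresh preps, the substitution may stabilise the protein. For now, report no detectable effect on binding, and don't use this mutant as a binding-deficient control.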